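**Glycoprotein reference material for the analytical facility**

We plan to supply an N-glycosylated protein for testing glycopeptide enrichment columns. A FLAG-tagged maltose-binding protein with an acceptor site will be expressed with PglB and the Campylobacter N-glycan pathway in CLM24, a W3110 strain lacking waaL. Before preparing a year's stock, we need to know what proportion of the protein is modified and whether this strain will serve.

An anti-tag blot detects carrier with or without sugar, and glycosylated forms migrate more slowly, so one lane reveals the modified fraction.

1. Blot induced whole-cell lysate with anti-FLAG beside a culture lacking PglB, which identifies the unmodified band. Avoid saturation, as it distorts ratios.
2. Divide shifted signal by total carrier signal. Expect a discrete shift with this short glycan.
3. Stay with CLM24 if most protein is shifted. This host is sufficient for some PglB systems, so automatic rebuilding can waste effort.
4. If little is shifted, confirm glycan production with a specific antibody or lectin, since transfer requires a donor.
5. If glycan is present, try a lambda Red deletion of wbbH-wbbL. These residual host genes can hold PglL conversion with Klebsiella O2 near one tenth, against nine tenths without them. Whether our glycan would benefit is unknown.
6. Check PglB expression and glycan supply if conversion stays poor, because either can limit transfer.
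7. Grow mutant and parent together in separate flasks, and adopt whichever gives better conversion and yield per litre.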